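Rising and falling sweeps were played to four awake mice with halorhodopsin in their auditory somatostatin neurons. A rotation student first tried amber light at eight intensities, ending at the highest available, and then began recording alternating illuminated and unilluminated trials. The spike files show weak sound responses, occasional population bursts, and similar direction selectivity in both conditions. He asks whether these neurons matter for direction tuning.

**1. How can such recordings arise?**

Excessive silencing during setup can abolish responses and leave cortex irreversibly bursty, spoiling both trial types.

**2. Is that certain here?**

No. The risk is unquantified, labs' findings vary, and brightness does not measure suppression. Lacking an earlier baseline, his result remains unresolved.

**3. What should he do?**

He should record unexposed mice before illumination, then brighten brief pulses from dim only until spontaneous firing clearly rises, by about 25–100%. After calibration and testing, he should confirm that light-off rates, burstiness, and responses match the originals.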